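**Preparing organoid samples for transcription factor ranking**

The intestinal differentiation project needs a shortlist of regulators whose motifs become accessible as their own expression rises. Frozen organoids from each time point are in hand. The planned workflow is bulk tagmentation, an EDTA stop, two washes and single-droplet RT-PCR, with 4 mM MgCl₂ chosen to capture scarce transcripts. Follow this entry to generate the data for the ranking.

ATAC reads come from the intended tagmentation and, apparently, from carried-over Tn5 and adapters acting inside droplets. High magnesium increases this background, diluting motif signals.

1. Retain 4 mM MgCl₂, because the ranking needs RNA.
2. Premix unamplifiable decoy duplex, at 1 µM in the droplet, to occupy Tn5.
3. Also premix 3′-blocked oligonucleotide complementary to the adapter, at 0.5 µM in the droplet, to curb unwanted priming.
4. Before scoring motifs, verify the rescue on depth-matched aliquots. The fraction of reads in peaks should approach a 2 mM control, with RNA counts matching plain 4 mM.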